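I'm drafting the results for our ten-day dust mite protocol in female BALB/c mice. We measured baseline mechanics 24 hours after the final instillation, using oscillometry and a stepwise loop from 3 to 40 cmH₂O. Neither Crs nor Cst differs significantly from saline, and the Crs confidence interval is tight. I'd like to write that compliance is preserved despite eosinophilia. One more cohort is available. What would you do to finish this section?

Hold off on "preserved." In this model, your two readouts usually shift by only about 3% and 6%, while compliance measured over the full range from a gas-free start falls by around 35%. A tight interval for Crs puts no bound on that quantity. Your loop reaches enough pressure, but it begins with an unknown volume of air.

Use the remaining cohort at the same 24-hour point. About four mice per group can detect a deficit that large, though your variability may differ, so allow extra.

Run your existing measurements, confirm deep anesthesia, and switch to pure oxygen for five minutes. Block the cannula for five more to absorb the gas, which is terminal. Inflate gradually to 40 cmH₂O, taking the delivered volume as total lung capacity, and draw down to −10. Once you've excluded leaks and incomplete degassing, compare ΔV/ΔP on the deflation limb between 3 and 7 cmH₂O. Expect capacity to be about a quarter lower too.

Build the section around that slope. If it falls, avoid claiming remodeling, since fluid in the airspaces could also explain it.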